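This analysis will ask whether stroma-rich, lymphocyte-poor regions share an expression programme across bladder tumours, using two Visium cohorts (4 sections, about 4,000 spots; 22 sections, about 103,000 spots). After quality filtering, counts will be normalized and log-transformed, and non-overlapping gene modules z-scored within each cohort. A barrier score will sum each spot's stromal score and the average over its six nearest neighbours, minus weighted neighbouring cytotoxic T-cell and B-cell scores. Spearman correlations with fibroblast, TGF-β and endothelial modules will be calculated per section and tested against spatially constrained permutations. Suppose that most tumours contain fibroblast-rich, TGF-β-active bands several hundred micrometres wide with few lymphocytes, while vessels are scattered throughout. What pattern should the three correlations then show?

The first thing to compare is the size of your neighbourhood with the size of the bands. Visium spots are 55 µm wide and 100 µm apart, so a spot and its six neighbours span about 250 µm. A band of roughly 300 to 600 µm holds three to six rows of spots, so one ring softens its edges while preserving its centre. Using the spot alone would add noise, and two rings, spanning about 450 µm, would dilute the narrower bands, but band spots would still rank high. Smoothing would have to extend well beyond the band width to blur them away, and even then the spot's own stromal term would remain.

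Cell mixing could also matter. Each spot holds very roughly 5 to 30 cells, and normalization makes expression relative, so a vessel contributes a larger share of transcripts in RNA-poor stroma than among RNA-rich tumour cells. That could lift the endothelial correlation, although poorer detection in low-count spots works the other way. With vessels scattered throughout, neither effect should rival the fibroblast contrast between band and tumour.

You should therefore see clearly positive fibroblast and TGF-β correlations in most sections of both cohorts, generally exceeding the spatial null, and a weak or near-zero endothelial correlation that varies between sections. The fibroblast correlation will probably be strongest, partly because stromal and fibroblast modules report on the same cells even without shared genes. That pattern would support a shared fibroblast and TGF-β programme in these regions.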